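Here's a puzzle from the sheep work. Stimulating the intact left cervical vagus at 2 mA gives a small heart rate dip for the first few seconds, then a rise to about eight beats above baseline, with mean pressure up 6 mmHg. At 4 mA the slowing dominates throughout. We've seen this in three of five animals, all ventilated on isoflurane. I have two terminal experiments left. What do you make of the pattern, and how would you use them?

My best bet is competition between direct efferent slowing and an afferent reflex. At 2 mA, a few cardiac efferents produce the quick dip before slower sympathetic activation and vagal withdrawal overtake it. At 4 mA, the efferents win. Direct recruitment of sympathetic fibers in the vagosympathetic trunk comes second, and arousal under light anesthesia third.

In each sheep, first run 0.5 to 4 mA in 30 second trains, three times each, holding frequency, isoflurane and end-tidal CO2 steady. The two nonresponders may simply have had a different crossover current. Check whether extra analgesia removes the rise, then cut:

- In the first animal, transect cranial to the cuff. Losing the rise supports a reflex, while persistence implicates direct sympathetic activation. Then cut caudally, after which any response indicates current spread.
- In the second, transect caudally first. A rise without the dip shows that the central route is sufficient. Give a beta blocker such as esmolol to test whether it is sympathetic or withdrawal through the right vagus, then finish with the cranial cut.

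Place loose ties beforehand so the cuff stays put, and allow 15 minutes for a new baseline after each cut. If only one sheep shows the rise, prioritize the cranial cut.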